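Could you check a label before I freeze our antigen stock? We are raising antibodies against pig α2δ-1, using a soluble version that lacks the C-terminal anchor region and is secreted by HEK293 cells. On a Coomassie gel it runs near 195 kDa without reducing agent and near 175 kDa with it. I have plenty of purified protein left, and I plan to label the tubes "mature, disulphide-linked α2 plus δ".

Write "processing untested" for now. Soluble constructs like yours are probably mostly uncleaved, and the human version can run about 20 kDa lower after reduction while remaining one chain.

Blot reduced and unreduced antigen with a δ-specific antibody, keeping small products on the gel. Then measure its intact mass by MALDI-TOF with and without DTT. Cleaved protein should lose δ, roughly 11 kDa plus glycans depending on your truncation. If the reduced main species retains both its δ signal and its mass, label it "mostly single-chain". If the tests disagree, repeat with denaturing reduction.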